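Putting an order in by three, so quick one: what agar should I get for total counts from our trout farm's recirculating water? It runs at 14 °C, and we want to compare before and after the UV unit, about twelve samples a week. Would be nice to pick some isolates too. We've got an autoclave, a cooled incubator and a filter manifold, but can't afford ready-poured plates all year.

Get dehydrated R2A agar. It recovers more of the slow-growing and stressed bacteria in water than TSA or plate count agar, and is good for picking isolates. At about 18 g/L, a 500 g tub makes roughly 1,300 plates, or four months' supply at three dilutions in duplicate. Add Petri dishes and sterile 0.45 µm gridded membranes if you're short.

Start by spreading 0.1 mL of neat water and tenfold dilutions to 10^-3 in sterile saline. For post-UV water, also filter 1 and 10 mL, adding the smaller volume to about 20 mL of diluent first. Trim the range after the first run, aiming for 30 to 300 colonies per plate or 20 to 200 per membrane, and compare using the same method where possible.

Incubate at 15 °C in loosely closed bags, counting at 7 and 14 days initially, then settle on one reading time. Collect paired samples, keep them chilled and dark, since light lets bacteria repair UV damage, and plate within about six hours.

Restreak isolates on R2A, as some won't take to richer media. You only need another agar if you're after something specific, such as TYES for Flavobacterium psychrophilum.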